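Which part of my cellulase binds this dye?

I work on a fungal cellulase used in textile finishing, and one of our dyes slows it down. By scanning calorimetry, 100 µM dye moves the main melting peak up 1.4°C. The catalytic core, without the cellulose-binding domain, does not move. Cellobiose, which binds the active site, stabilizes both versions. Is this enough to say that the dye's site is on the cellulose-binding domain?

Not yet. Domains with exposed hydrophobic faces pick up all sorts of molecules weakly, and even detergent can give a small shift that disappears upon truncation. You mainly need a detergent comparison and separate evidence that binding saturates.

Start by scanning both versions with vehicle, dye, cellobiose, and 100 µM CHAPS. That matches your dye concentration and is well short of forming micelles. Use roughly 7.5 µM enzyme, and keep buffer and any DMSO identical. Also scan dye plus saturating cellobiose. Extra stabilization over cellobiose alone hints at an interaction outside the active site, but says nothing about specificity.

Subtract the appropriate reference melting temperature from each result, and get error bars from replicates. Does CHAPS also move the whole enzyme and spare the core? If so, your scans cannot demonstrate a site. Don't assume it will, though. The evidence is limited and conflicting, and one detergent may stabilize one enzyme while destabilizing another, so see which way yours goes and by how much.

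Then try surface plasmon resonance, halving the dye concentration stepwise from about 200 µM if it stays dissolved. Run cellobiose as a positive control. Fit the response R at each concentration C to R = Rmax × C/(Kd + C). A single site limits Rmax to the immobilized response times the dye-to-enzyme molecular weight ratio. For example, 5,000 units of a 50 kDa enzyme allow 50 units of a 500 Da dye. An excessive Rmax with no plateau points to nonspecific or very weak binding.

Follow with isothermal titration calorimetry for stoichiometry, subtracting a dye-into-buffer blank. Tiny, shapeless heats leave weak binding possible, because you only get an S-shaped curve with enzyme well above Kd.

Claim the domain when saturation, reasonable stoichiometry, and truncation all line up. If you get CHAPS-like shifts and no saturation, report a domain-dependent interaction with no sign of a specific site at the concentrations tried. The inhibition you see can be real either way.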